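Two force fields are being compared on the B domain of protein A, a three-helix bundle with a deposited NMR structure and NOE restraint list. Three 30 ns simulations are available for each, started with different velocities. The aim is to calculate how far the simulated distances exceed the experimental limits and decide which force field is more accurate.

Most people would score each simulation and apply a t-test. But the spectrometer averages over conformations before any bound exists, so the matching distance is R = ⟨r^−p⟩^(−1/p) over all three runs' frames (try p = 3 and 6). Average max(0, R − bound) over restraints, checking the biggest terms for a misassigned residue.

Now write score = force-field effect + protein effect + their interaction + noise. Replication shrinks only the noise. Separating force field from interaction takes dozens of proteins in a mixed-effects model, with protein random, repeated for several metrics because improvements can trade off.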